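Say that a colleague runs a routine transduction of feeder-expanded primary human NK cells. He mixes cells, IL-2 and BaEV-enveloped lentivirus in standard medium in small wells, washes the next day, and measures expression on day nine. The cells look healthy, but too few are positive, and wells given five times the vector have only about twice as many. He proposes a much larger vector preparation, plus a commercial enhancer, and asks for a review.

Numbers like these arise routinely in ordinary medium, where NK transduction climbs much more slowly than the vector dose. They need not indicate a faulty preparation, and they make a larger one an expensive remedy.

The more effective change is to raise the medium's viscosity from about 0.8 to 3 centipoise (cP) with methylcellulose. With BaEV, that multiplies transduction by roughly five to eight, at no detectable cost to survival or killing. Most commercial enhancers achieve less, and adding one to thickened medium achieves nothing more. He should stay with his envelope, because thickening does not increase the highest NK transduction attainable with VSV-G.

He should prepare 56 kDa methylcellulose at 3% in IMDM and take the percentage for 3 cP from published values for that grade. Going thicker reduces the benefit. The stock volume is the final well volume, including cells and vector, multiplied by that percentage and divided by three.

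My recommendation is to postpone both purchases and repeat the lower dose at 3 cP for 24 hours, followed by a warm wash, renewed expansion and the same day-nine reading.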